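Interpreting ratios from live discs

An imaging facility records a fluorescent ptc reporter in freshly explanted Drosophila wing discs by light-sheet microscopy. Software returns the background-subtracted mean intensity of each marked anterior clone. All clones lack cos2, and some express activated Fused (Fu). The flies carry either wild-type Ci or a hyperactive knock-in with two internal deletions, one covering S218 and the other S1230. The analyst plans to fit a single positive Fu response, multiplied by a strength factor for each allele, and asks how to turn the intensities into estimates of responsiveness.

The telling detail is that the deletions remove Fu sites while every clone lacks Cos2. That combination can change the sign of the response, as we can allow for by following how the signal arises.

Below saturation, intensity is I = g × A(v, c, f). Here g is the session's optical gain, and A is activity for variant v, Cos2 state c and Fu state f. The wild-type anterior-posterior border in that session gives B = g × A(border). The ratio R = I/B therefore cancels the gain. The Fu effect is

D(v, c) = R(v, c, with Fu) − R(v, c, without Fu).

A shared response multiplied by positive strength factors forces every D to have the same sign. The biology does not. Without Cos2, Fu roughly doubles the activity of intact Ci, but variants missing a site cluster stay level or fall, often by a third or more. A hyperactive deletion can thus have a large positive D with Cos2 and a negative D without it. Cos2 probably helps Fu act through incomplete sites, while the inhibition remains unexplained.

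The procedure follows from this.

1. Map losses against all reported sites, including S218, S286/T294, S1230 and S1382. Here, predict D ≤ 0 without Cos2.
2. Use each knock-in as the sole Ci source, at matched dose.
3. Measure baselines in cos2 clones and in discs lacking Fu kinase activity, since the deletion may start near maximal.
4. Image smo and smo cos2 clones with and without Fu. Estimate every D separately and test it two-sided.
5. Require a positive wild-type D without Cos2, showing that the kinase works.
6. Fix and stain for full-length Ci and anterior Engrailed, because abundance and saturation also affect R.
7. Compare borders with and without Fu kinase activity before declaring unresponsiveness.

The reversal has limited support, from membrane-tethered Fu, and should not be assumed at normal borders. Deletions remove more than sites, so verify the attribution with point mutants.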